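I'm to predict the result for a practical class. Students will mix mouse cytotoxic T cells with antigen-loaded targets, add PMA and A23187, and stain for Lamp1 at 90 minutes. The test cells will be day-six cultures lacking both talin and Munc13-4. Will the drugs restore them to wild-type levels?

This is one marker with several ways to stay dark, and such markers can hide working machinery. An engineered Gs receptor in hunger neurons drives feeding without detectably inducing the activation marker c-fos, for unknown reasons.

These drugs bypass the TCR but may not replace integrin contact, so talin loss can disguise competent granules. Labs disagree, and I'd check that if I were locating an unknown defect.

But Munc13-4 is needed to prime granules for fusion, even when calcium is supplied. Whether or not contact fails as well, secretion will be poor. I'll run the standard assay, with 10 ng/mL PMA and 1 µM A23187, and tell the class to expect Lamp1 well below wild type.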